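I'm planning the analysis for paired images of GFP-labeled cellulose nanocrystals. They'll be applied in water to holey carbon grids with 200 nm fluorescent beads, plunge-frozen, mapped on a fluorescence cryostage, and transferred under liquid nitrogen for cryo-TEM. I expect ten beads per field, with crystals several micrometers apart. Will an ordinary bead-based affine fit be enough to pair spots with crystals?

A fit to markers works only if the objects keep their places relative to those markers. It breaks down when something between the exposures lets each particle travel separately. For nanocrystals viewed wet and then dried for room-temperature TEM, the receding water does just that, which is why such samples are deposited in about 1% gelatin.

Your sample is vitrified before the first image and stays frozen through the second. Beads and crystals are locked in one sheet of solid water, with no liquid surface to push them around. These are the standard conditions for bead registration, and your crystals are spaced far more widely than its usual error.

Go ahead with the affine fit. Use beads spread across each field, inspect the residuals as you normally would, and pair each spot with the crystal at its predicted position.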